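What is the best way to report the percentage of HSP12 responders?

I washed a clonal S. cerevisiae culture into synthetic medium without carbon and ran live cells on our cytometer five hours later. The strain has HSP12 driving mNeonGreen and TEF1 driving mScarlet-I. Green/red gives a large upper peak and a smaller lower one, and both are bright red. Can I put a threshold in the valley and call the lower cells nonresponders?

Best answer: Move mScarlet-I behind the HSP12 promoter and divide its fluorescence height by forward-scatter height (FSC-H) before counting anything. Use only single, unbudded cells, and verify the new reporter with a known inducer such as salt stress.

Your lower peak may be responding perfectly well. Without glucose, part of a clonal culture becomes strongly acidic. The usual pKa listings suggest your proteins would fade together, but reported values in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Using fraction fluorescent ≈ 1/(1 + 10^(pKa − pH)), a cell at pH 5 reads roughly threefold low with no change in expression.

That size is only an estimate, so starve constitutive versions of both colors yourself. A split in constitutive green undermines the nonresponder interpretation. Red should scale with FSC-H and give one peak after division.

Finally, pair the red reporter with pHluorin2 in a strain without mNeonGreen. Around hours four and eight, separate pH groups by fitting two Gaussians to violet-excited/blue-excited green emission. Only differences that survive in red/FSC-H deserve interpretation, and growth differences may contribute to those.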